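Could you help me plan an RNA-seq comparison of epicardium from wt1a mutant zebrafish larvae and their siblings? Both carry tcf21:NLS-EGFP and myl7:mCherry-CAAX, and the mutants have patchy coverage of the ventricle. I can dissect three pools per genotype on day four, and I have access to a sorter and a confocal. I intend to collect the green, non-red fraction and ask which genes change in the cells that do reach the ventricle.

The most important change is to your collection gate. Ventricular epicardium includes cells with slight mCherry fluorescence, and omitting them probably enriches for outflow tract. Since wt1a loss appears to spare that region, differing regional mixtures could masquerade as gene regulation.

1. Begin with intact day-four hearts of both genotypes. In single confocal planes, with detection sensitive to weak red, count green and double-positive cells in each region. The pattern is not widely verified, so confirm it in your stocks.
2. Calibrate the sorter on nonfluorescent and one-color hearts. If imaging places the double-positives in the epicardium, accept them with the other live EGFP singlets. Save mCherry-only cells as cardiomyocytes.
3. Because your question is ventricular, remove outflow tracts before digestion.
4. Match ventricular coverage between genotypes where feasible, verifying that the chosen mutants still show the phenotype.
5. Log every pool's double-positive proportion and compare it with your ventricular image counts.
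6. To check for doublet contamination, confirm that postnb, wt1a and aldh1a2 are enriched and sarcomeric genes depleted relative to cardiomyocytes. Your mutation may itself lower wt1a RNA.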